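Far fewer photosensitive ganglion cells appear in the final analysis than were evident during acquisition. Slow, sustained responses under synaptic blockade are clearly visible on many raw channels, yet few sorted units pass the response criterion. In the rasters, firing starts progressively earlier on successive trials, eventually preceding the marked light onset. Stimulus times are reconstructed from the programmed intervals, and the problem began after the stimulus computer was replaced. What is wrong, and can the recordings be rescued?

Your reconstructed stimulus times are almost certainly drifting, and the recordings should be recoverable. The new computer's actual intervals are evidently shorter than you assume, so the error accumulates and responses slide into the baseline window, failing your criterion.

Look first for true onsets in stimulus logs, a recorded trigger or light switching artifacts in the raw traces. Failing that, plot population response onset against trial number and use the slope to correct the interval, anchoring to the first trial. Check the correction on units left out of the fit, then rerun the analysis without resorting. This should restore cell counts, although absolute latencies will remain uncertain because adaptation also shifts them.

For future sessions, record a photodiode or stimulus TTL alongside the spikes.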